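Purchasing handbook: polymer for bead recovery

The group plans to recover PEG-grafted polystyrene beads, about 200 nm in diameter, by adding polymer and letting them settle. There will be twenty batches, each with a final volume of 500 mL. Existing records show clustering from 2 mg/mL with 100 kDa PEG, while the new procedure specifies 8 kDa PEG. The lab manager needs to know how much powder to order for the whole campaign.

1. Base the order on 40–50 times the recorded concentration, or 80–100 mg/mL. Short chains flocculate these coated beads so inefficiently that conventional scaling, which suggests 15 mg/mL at most, would probably leave them suspended.
2. Multiply by the total volume. Ten litres needs 0.8–1 kg just to reach onset, so provisionally budget 1.5 kg.
3. Before ordering, test 40–150 mg/mL and a blank at working bead concentration near 20 °C, because the factor is only weakly established. Buy for a dose that gives prompt settling.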